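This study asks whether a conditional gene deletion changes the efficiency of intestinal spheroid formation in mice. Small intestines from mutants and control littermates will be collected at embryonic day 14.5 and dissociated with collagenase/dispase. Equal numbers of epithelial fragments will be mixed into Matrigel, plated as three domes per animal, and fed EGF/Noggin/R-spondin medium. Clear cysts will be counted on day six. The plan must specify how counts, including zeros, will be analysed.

We first considered whether empty wells could be a product of the seeding format. That concern arises with collagenase/dispase digests of uninjured adult intestinal wall, which often yield nothing when embedded directly. Those cells should attach to set gel in liquid medium for an hour before being covered. Our tissue is collected at embryonic day 14.5, and true fetal spheroids establish readily in domes. Direct embedding will therefore proceed as planned, with R-spondin maintained throughout because fetal spheroids require it.

The outcome will be cysts per fragment seeded, counted blind to genotype. The three domes will be averaged to give one value per embryo, which is the experimental unit. We will compare genotypes in a linear model with litter as a blocking factor and report the difference with its 95% confidence interval.

Zeros will remain in the analysis as real observations. Wells will be excluded only for documented technical faults, such as contamination or a detached dome, and these decisions will be recorded before genotypes are revealed.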